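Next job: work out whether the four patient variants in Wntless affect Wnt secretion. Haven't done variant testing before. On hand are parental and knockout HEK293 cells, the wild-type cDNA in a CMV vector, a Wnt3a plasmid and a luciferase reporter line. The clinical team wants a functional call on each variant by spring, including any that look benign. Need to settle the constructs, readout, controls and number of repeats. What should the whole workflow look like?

I'd rescue the knockout with each variant and measure Wnt3a secretion by co-culture with your reporter line, assuming it's TCF-responsive. The main trap is CMV overexpression, which can make a partly defective variant look normal. Wntless is recycled, so even endogenous levels might leave enough spare carrier to hide a defect.

Make the four variants in untagged Wntless, since tags can disturb trafficking, and sequence the whole plasmids. Add a known loss-of-function variant and two or three common, benign population variants. First titrate wild type, from about 0.1 to 50 ng per 24-well, with 100 ng Wnt3a and empty vector to equalise DNA. Choose one dose giving about half-maximal rescue and one near the plateau.

A day after transfection, mix producers about 1:1 with reporter cells in 96-well plates, and read luciferase 24 hours later. Every plate needs wild-type rescue, knockout with empty vector, a no-Wnt3a control and parental cells with Wnt3a. Cotransfect Renilla into producers to track transfection. Run triplicate wells in at least four independent experiments, using two DNA preps per construct. Express results as a percentage of wild-type rescue, with confidence intervals, counting each experiment as one replicate.

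Confirm secretion directly by blotting Wnt3a in 48-hour medium and lysate. Keep serum in the medium, and enrich on Blue Sepharose if the signal is weak. Blot Wntless too, to separate unstable protein from impaired function. If transient results are noisy or borderline, move to inducible single-copy stable lines, testing both near-endogenous expression and a lower level at which wild type still works. For variants that look normal, compare Wntless staining with wild type, since a carrier can be stranded at the surface or in endosomes while secretion holds up.

Set the calling rules before testing, and blind the samples. Call a variant abnormal if it reproducibly falls below the benign range and the secretion blot agrees, normal if its whole interval lies within that range at the limiting dose, and otherwise indeterminate. Report normal as "no defect detected in Wnt3a secretion at the Wntless levels tested", since other Wnts or tissues could differ. If a defect appears only at the low dose, say so, as it may not matter at a patient's expression level.

Ask the clinical team now what evidence strength they need. ClinGen guidance calls for at least 11 classified benign and pathogenic controls for moderate evidence, which would change your cloning list.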